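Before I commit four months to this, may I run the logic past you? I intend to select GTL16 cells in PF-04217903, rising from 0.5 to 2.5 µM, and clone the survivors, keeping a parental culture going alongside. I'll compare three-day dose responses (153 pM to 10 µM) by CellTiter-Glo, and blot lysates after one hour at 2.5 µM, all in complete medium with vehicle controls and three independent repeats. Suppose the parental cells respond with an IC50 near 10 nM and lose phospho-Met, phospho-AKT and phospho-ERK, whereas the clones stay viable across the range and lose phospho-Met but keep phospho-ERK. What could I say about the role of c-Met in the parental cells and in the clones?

The first consideration is whether the parental response is on target. An IC50 near 10 nM for a selective inhibitor in a MET-amplified line, together with loss of phospho-Met and both downstream signals, makes an off-target explanation unlikely, even though the blots use a much higher dose.

The second is whether c-Met remains active enough to sustain the clones, through residual activity or recovery after the first hour. A drug-insensitive receptor should retain its phosphorylation, whereas these clones lose it while keeping phospho-ERK. They also tolerate 10 µM, about a thousand times the parental IC50. Residual signalling is therefore an unlikely explanation, and a later blot would check for rebound.

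The logic holds. Parental cells depend on c-Met kinase activity for ERK and AKT signalling and for growth or survival, which CellTiter-Glo does not separate. In the clones, the drug still inhibits c-Met, but that activity is no longer required for viability or ERK activation, pointing to a bypass or downstream activation. Whether the retained ERK activity causes resistance would need a further test, such as MEK inhibition with and without PF-04217903. The data would not exclude a kinase-independent role for the c-Met protein.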